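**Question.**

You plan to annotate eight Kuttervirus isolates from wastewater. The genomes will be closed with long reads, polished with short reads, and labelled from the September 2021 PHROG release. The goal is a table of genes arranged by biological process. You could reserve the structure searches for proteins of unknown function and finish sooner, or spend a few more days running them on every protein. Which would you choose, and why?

**Model answer.** Broken genes from poor assembly are the obvious worry, but closing and polishing the genomes largely deals with that.

The quicker route treats having a name as evidence that the name is right. When descriptions are inherited from a reference collection, the score measures only resemblance to the entry. A mistake in that entry passes confidently to everything that matches it, and a review confined to unnamed items never meets it.

Here the entries are PHROG families, and all eight isolates could inherit one mistake. This release calls phrog_800 "terminase small subunit", so the quicker route would file its members under DNA packaging. That is probably wrong. In Kuttervirus the gene lies far from the usual terminase pair, among nucleotide metabolism genes, and its protein matches deoxynucleoside kinase structures.

I would therefore search every protein. I would compare all profiles with pdb70, consider hits with probability above 80% and E-value below 1e-3, and make sure that they cover more than one small domain. I would also list duplicates of normally single roles and read their neighbours. Where duplication, context and structure all contradict a label, I would override it, however strong the family match. For phrog_800, that means entering "putative deoxynucleoside kinase", recording the old label, release and evidence, and leaving the small subunit role with the gene beside the large subunit.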